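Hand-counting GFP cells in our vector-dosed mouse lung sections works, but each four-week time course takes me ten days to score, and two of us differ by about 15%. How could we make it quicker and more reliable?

I would automate the counting in QuPath, which is free, and use your hand-scored sections to validate it. Expect about a week of setup, then perhaps a day or two of review per study.

1. Review your disagreements together and write down what counts as positive. A 15% difference is common and often reflects dim cells.
2. Scan DAPI-stained sections at 20x with fixed exposures, ideally on a slide scanner. Include undosed lung and an unused channel to identify autofluorescent macrophages and elastin.
3. Detect nuclei with the built-in tool, or StarDist if they are crowded, and expand by about 2 micrometres.
4. Set the GFP cutoff from undosed controls, or train a classifier on examples from every time point. Lock it before batch processing.
5. Compare against blinded consensus counts from 20 to 30 fresh fields, aiming for agreement within about 10%.
6. Check the overlays and report percentage positive per mouse, separating airways from alveoli.

If GFP barely exceeds background, anti-GFP with a far-red secondary will help more than software tuning. Without a scanner, take 15 to 20 systematically spaced fields per mouse from a random start. Flow cytometry is quicker when location does not matter, although it needs fresh tissue and recovers alveolar type I cells poorly.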